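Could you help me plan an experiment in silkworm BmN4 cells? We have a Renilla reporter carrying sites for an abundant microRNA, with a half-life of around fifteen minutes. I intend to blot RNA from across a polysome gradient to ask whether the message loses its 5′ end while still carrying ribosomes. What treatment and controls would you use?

The visibility of decay fragments on these blots can depend on whether transcription is still running. For an unstable microRNA reporter in Drosophila S2 cells, they are weak after emetine alone and strong when a brief shutoff comes first. That enrichment isn't established for silkworm cells, but I would plan for it, since an emetine-only blot could give you a false negative.

Start with 5 µg/mL actinomycin D for fifteen minutes, matching your half-life. Add 100 µg/mL emetine for a further ten, then harvest. Run a vehicle-plus-emetine culture alongside, and check the polysome profile after actinomycin D against untreated cells.

Hybridize separately to the 5′ and 3′ portions of Renilla. The pieces you want will react only with the 3′ probe. Include a construct with mutated sites, which should yield far fewer. Don't read their intensity as an untreated cell's level, because shutoff changes amounts and the contribution of the emetine incubation is uncertain.

Compare fragment-to-full-length ratios on one membrane. If vehicle already gives clear fragments, omit actinomycin D. Otherwise, adopt it if it raises the ratio reproducibly.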